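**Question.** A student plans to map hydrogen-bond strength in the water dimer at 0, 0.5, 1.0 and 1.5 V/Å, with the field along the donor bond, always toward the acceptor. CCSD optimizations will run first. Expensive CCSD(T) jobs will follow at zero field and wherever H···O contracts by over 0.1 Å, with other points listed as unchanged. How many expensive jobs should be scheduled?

**Model answer.** An opposing field could flip the dimer, but none is applied here.

The weakness lies in letting a cheap, local indicator decide whether the real quantity gets measured. If the indicator is insensitive to the treatment, real effects are discarded along with any chance of discovering the mistake.

The H···O length is insensitive in just this way below about 2 V/Å. The screen would mark 1.0 and 1.5 V/Å as unchanged, although both bind more strongly.

Strength must be reported at every field as the energy of the two monomers, optimized and aligned in that field, minus that of the dimer. The free waters are identical, so one monomer calculation serves for both. The donor O–H red shift provides support but cannot replace the screen, since at 0.5 V/Å it accompanies marginally weaker binding. Schedule two species at four fields in triple- and quadruple-zeta bases for extrapolation, making sixteen jobs.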